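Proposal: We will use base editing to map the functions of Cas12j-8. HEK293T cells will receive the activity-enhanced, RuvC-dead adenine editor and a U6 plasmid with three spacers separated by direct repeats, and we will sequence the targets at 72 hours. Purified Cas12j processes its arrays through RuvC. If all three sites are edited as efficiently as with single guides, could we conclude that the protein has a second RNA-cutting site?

Review: This aim carries a requirement from a purified reaction into a cell, and then reads a distant end product as proof of one early step. A purified reaction shows what its few components can do alone. Cells contain much else, so an outcome can survive the loss of an apparently essential activity without revealing what made that possible.

Here the end product is an edited base, and the unobserved step is guide maturation. A host nuclease might trim the transcript, or the editor might use it incompletely processed. Neither is established, but either could give your result, and you would credit the protein with an active site that it may not have.

You should in fact expect that result. On the limited evidence available, engineered, RuvC-dead Cas12j-8 edits three sites from a plain array in HEK293T cells about as well as from single guides, and editing reportedly persists without a 3′ ribozyme. How the guides become functional is unknown.

Keep the bare array, and add a mixture of the three single-guide plasmids as a control, holding editor and total guide DNA constant. If they match, conclude only that added processing elements are unnecessary here. Any claim that the protein cuts RNA needs a direct cleavage assay with purified editor.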